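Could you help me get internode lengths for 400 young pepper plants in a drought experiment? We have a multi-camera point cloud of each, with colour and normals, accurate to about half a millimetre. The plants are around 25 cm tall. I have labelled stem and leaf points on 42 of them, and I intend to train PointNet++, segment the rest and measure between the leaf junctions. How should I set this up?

Your lengths depend on finding the stems, and with 42 plants the network may overfit badly. Start by tuning coordinate jitter. Matching your half-millimetre accuracy may do almost nothing, whereas noise of 1 to 3 cm can add roughly 15 points of stem F1, probably by preventing memorisation of positions.

1. Set aside validation and test plants. Record each height, scale to unit height and compute normals.
2. At every training load, add independent Gaussian noise to each coordinate, with clipping disabled. Keep colours, normals and labels unchanged.
3. Try σ = 0, 0.02, 0.04, 0.08 and 0.12, even though the larger values obliterate organ shapes. Go higher if scores are still rising.
4. Choose a value within the plateau of stem F1 on clean validation clouds, averaged over several seeds. Check that held-out loss no longer climbs.
5. Segment the remaining clouds without noise, restore their scale and measure along the stems between junctions.

The evidence for this gain is narrow, so confirm it on the test plants and check their internode lengths with a ruler.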